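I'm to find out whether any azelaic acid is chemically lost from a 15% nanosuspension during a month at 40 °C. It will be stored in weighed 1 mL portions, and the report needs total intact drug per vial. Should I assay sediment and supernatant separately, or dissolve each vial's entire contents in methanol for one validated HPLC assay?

The second option merges fractions, which can hide a change in one, much as a single bacterial growth rate can miss an additive's effect on a later phase. These suspensions can indeed grow needles behind a steady mean size, especially when finely milled and warm, which is why physical stability claims need microscopy.

But concealment matters only if the hidden difference bears on the question. I want the total, and drug that moves into a needle remains the same compound in the same vial. Dissolving everything recovers it.

I'll take the whole-vial route, assay replicates at the start and end, and report the percentage of intact drug remaining.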